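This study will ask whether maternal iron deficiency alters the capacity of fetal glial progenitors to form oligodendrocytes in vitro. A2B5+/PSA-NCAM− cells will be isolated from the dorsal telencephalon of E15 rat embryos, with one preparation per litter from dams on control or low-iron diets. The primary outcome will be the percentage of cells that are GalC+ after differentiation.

The analysis population will be defined after selective culture. Fresh sorts from this tissue consist mostly of βIII-tubulin+ neurons, since A2B5 is present on some neurons as well as on progenitors. Differentiating them directly would put neurons in the denominator, and any dietary difference in their share could be misread as altered progenitor capacity.

Every preparation will therefore spend seven days on fibronectin/laminin, with two passages, in DMEM-F12 containing Bottenstein–Sato additives and 10 ng/mL bFGF. PDGF-AA will not be substituted during this period, because it sustains the neurons.

Day-seven aliquots are expected to stain for A2B5, nestin and Sox2 without detectable βIII-tubulin. For residual neurons, an extra passage will be tried first, applied equally to both groups.

After replating for two days in bFGF, cells will receive 1 ng/mL PDGF-AA, 49 nM T3 and 45 nM T4 for six days. We will report the between-diet difference in GalC+ percentage for these culture-selected progenitors, with a 95% confidence interval and litter as the unit of analysis.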